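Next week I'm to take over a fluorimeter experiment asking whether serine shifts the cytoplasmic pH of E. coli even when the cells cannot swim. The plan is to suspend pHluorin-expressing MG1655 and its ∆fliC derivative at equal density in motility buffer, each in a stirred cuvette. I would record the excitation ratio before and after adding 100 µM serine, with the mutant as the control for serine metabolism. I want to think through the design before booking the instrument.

The thing I need from this control is that mutant cells are actually in the light path and exposed to serine. That fails next to an agarose plug in a shallow chemotaxis chamber, where ∆fliC cells leave a vacant zone at 20 minutes. A ratio from that zone isn't a cell's pH, and accumulation there has to be judged against swimmers.

My cuvettes are stirred, though, and contain no plug. Mixing carries both strains through the beam and gives them the same serine concentration, whether they have flagella or not. There is no gel edge for cells to be absent from, and I'm not measuring anything against distance. The mutant still metabolises serine, so it does the job that the plan gives it.

I'll keep the design. For each strain I'll subtract background, convert the ratio to pH with the usual calibration, and take the change after adding serine. Then I'll compare the two changes, with ∆fliC as the metabolism control.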